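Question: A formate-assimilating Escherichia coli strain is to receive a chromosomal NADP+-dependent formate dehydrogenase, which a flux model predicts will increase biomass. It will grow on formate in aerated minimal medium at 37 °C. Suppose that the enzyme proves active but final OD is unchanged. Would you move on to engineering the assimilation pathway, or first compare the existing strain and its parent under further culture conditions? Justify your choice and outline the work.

Model answer: The modification pushes reducing power into cells that use oxygen while living on a respiratory inhibitor. Where electrons are plentiful and their normal exit is restricted, some can form damaging oxidants. Growth then reports the benefit minus the damage.

In this strain, formate may restrict the terminal oxidases while the new enzyme enlarges the NADPH supply. Neither a flux model nor an activity assay counts oxidative injury, so moving straight to assimilation could mean abandoning a sound design. This is only a suspicion in E. coli. The evidence comes from one yeast lineage, and results elsewhere are mixed, with extra NADPH often lowering reactive oxygen species (ROS).

I would take the second course, because an NADPH source can raise ROS enough to conceal its benefit, and checking is cheap. I would grow at least three clones of each strain with and without a radical scavenger, starting at 10 mg/L butylated hydroxytoluene, matching solvent and reducing the dose if the parent suffers. I would also measure ROS in all four groups.

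Equal improvement in both strains would indicate general stress relief. If protection preferentially helps the engineered strain and puts it ahead of the protected parent, I would retain the construct and try overexpressing superoxide dismutase alongside it.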